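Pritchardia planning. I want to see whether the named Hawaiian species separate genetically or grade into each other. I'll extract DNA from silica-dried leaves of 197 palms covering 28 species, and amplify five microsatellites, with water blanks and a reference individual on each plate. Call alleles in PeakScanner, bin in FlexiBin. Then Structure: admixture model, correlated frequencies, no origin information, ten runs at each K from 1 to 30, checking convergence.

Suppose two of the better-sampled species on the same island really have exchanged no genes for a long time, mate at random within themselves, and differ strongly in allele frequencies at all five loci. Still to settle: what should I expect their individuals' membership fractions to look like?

Structure seeks groups within which genotypes fit Hardy-Weinberg and linkage equilibrium. Two long-isolated, randomly mating species with strong frequency differences at every locus fit that model well. Each palm supplies only ten allele copies, but here most of them point towards the same source.

If these species nevertheless appeared to intergrade despite clean blanks and a consistent reference, one unseen step would be amplification in the other palms. A primer-site mutation or large-allele dropout turns heterozygotes into apparent homozygotes, and stutter can shift a call by one repeat. However, the allele still seen in a false homozygote remains characteristic of its own species. Making many palms look intermediate would require errors that erase differences or create shared alleles at several of the five loci. Ordinary error rates should only blur a few individuals. Nulls would more likely show up as locus-specific heterozygote deficits and repeated amplification failures within a species.

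The other place to look is the choice of K, since converged runs can still be too coarse or too fine. With 28 species averaging seven palms each, low K forces distinct species together, and five loci will not resolve every sparsely sampled one. Very high K can spread membership across redundant clusters. That limits the survey as a whole, but a better-sampled, strongly differentiated pair should be among the easiest to separate.

The expectation is therefore that individuals will fall predominantly into their own species' cluster, roughly 0.8 to 0.95 or higher at values of K that resolve the pair, with little membership in the other's. Small remainders scattered across clusters, and an occasional ambiguous palm, reflect limited information and should not be read as gene flow. The plot should show two distinct blocks, and running the pair alone at K = 2 should sharpen them further.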